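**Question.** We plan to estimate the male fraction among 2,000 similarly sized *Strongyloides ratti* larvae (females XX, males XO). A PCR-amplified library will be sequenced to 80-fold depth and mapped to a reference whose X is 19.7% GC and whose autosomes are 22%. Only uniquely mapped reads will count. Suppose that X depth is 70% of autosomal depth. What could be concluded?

**Model answer.** Sampling noise is a minor concern with so many larvae and reads. However, a proportion is being inferred after copying unlike sequences, and whichever copies poorly will look scarce at any depth. Similarly, very strong promoters can disappear during bacterial cloning, so the colonies misrepresent the starting mixture.

Here a poorly copied X would imitate males. The usual formula, 2(1 − R), turns the depth ratio R = 0.70 into 60% males.

Yet amplified libraries from XX larvae can give about 0.68, probably because the X is AT-richer. The result is therefore compatible with no males at all. Findings differ among laboratories, so first measure the ratio, b, in replicate libraries of known females, using the same DNA input, PCR conditions, platform and filters. Then report the male fraction as 2(1 − R/b).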